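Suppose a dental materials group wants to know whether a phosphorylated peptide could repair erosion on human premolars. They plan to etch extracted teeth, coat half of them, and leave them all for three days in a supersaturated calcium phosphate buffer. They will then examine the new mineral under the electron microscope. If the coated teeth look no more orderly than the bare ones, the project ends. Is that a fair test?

I would change the liquid. On bovine enamel, two related peptide coatings give disordered mineral after three days in remineralization buffer, yet guide ordered repair in artificial saliva. Why is unsettled. For your premolars, treat that false negative as a risk to check, although we do know that artificial saliva supports ordered regrowth on coated human teeth. So incubate for six days in commercial artificial saliva at 37 °C, changing it daily. Compare cross-sections and hardness with uncoated and unmodified-peptide controls, and never end the project on buffer results alone.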